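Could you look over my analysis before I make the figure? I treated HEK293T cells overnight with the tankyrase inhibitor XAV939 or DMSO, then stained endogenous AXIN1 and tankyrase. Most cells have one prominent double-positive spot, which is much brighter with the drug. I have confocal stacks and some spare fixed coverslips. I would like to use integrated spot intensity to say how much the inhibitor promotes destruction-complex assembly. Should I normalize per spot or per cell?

Normalize per cell, but identify that spot first. HEK293T cells make adenoviral E1B-55k, which can collect endogenous AXIN1, APC, DVL2 and tankyrase into a perinuclear aggregate, typically single and 1–4 µm wide. Tankyrase inhibition brightens both your markers there, so your increase need not reflect normal complex assembly. Findings differ between labs, and location proves nothing by itself, so test your cells.

1. Co-stain the spare coverslips for E1B-55k, setting its threshold on cells that lack it.
2. Segment that channel in three dimensions and fill enclosed holes, because E1B-55k forms a shell around the other proteins.
3. Score objects overlapping this mask separately, and exclude them before thresholding dimmer foci.
4. Report aggregate, remaining focal and diffuse signal for at least 100 cells per treatment.
5. Repeat the treatment with two independent E1B-55k siRNAs and a control, checking depletion by immunoblot at about 72 hours. Stain γ-tubulin too, since such bodies can overlap centrosomes, and see whether they persist.

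Before claiming enhanced assembly, reproduce the response in a line with intact WNT signaling and no E1B-55k.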